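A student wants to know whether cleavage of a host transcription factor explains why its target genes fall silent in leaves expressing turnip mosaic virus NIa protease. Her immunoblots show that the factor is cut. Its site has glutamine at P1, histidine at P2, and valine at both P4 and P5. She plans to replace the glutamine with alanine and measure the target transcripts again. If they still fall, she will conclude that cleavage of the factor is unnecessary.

**Would that conclusion be safe?**

No. The mutant may still be cut, so cleavage could still explain the silencing.

**How could it be cut without glutamine?**

Slide the cut one residue upstream. The P5 valine becomes P4 and the new alanine becomes P1′, satisfying the enzyme's strong preferences. This explanation is likely but unmapped.

**What should she do before measuring transcripts?**

She should change both P2 and P1 to alanine and recheck neighboring registers. Because this remedy rests on one protein, she must tag both ends and confirm that fragments are absent.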